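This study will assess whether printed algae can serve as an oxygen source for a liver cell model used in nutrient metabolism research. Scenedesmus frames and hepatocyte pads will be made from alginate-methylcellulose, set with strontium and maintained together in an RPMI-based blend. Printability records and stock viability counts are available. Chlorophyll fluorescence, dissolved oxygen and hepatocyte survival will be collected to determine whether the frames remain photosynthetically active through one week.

The conventional approach is to place freshly crosslinked prints in their final medium and attribute any decline to the culture conditions. However, direct passage from strontium into an RPMI blend can itself kill Scenedesmus over several days, which could be misread as incompatibility with hepatocytes. The primary analysis will therefore use prints first immersed for five minutes in TRIS-phosphate (TP) algal medium.

1. TP will contain 0.75 g/L sodium nitrate as a replacement for ammonium chloride. The final medium will be 3:1 RPMI to TP, with undiluted levels of serum, supplements and algal trace elements, and 100 µg/mL ampicillin as the sole antibiotic.
2. Frames will sit near the pads with minimal contact and receive ten minutes in 70 mM SrCl₂.
3. The main arm will be submerged in TP immediately after bath removal, for a timed five minutes, before receiving final medium. Shortened immersions will count as protocol deviations because rinsing protects poorly.
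4. A second arm will enter final medium directly. Reference frames will remain in TP.
5. All arms will be held at 37 °C in 5% CO₂, with red illumination of 590–660 nm at roughly 100 µmol photons/m²/s.
6. Color and Y(II) = (Fm′ − F)/Fm′ will be recorded on days one, four and seven. F denotes steady light-adapted fluorescence, and Fm′ denotes its maximum under a saturating pulse.
7. Arms will be compared within printing batches, emphasizing the last two time points because recovery can require four to seven days. Low early yields will be interpreted alongside dissolved oxygen.

Support for the immersion is limited to a single strain grown with insulin-secreting cells, and its mechanism is unresolved. The direct-transfer arm will show whether it matters here. Hepatocyte tolerance will be established by viability staining in both co-culture arms.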